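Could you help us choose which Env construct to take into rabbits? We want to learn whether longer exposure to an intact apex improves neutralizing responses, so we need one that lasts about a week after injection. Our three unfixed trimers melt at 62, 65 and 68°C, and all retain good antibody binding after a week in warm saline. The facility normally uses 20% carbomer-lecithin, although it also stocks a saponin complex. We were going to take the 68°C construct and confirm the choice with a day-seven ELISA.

Settle the formulation before choosing the construct. In carbomer-lecithin at 37°C, all three could lose detectable binding within three days, however well they resist melting. Apex and CD4-binding-site signals go together, so your ELISA might give three blanks and no ranking. Saponin is gentler, leaving roughly half after a week.

1. Incubate each construct at 37°C in saline and in both adjuvants at their intended doses. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, then on day seven. Assay late samples at the lowest practical dilution, with adjuvant blanks.
2. Use a quaternary-specific antibody, one that binds both monomer and trimer, and one specific for open forms. For the first two, retention is 100 × response at time t / untreated starting response, within the linear range. Do not divide one by the other, since that conceals shared loss. Report the third directly.
3. Run native gels throughout. Trimer can vanish without any open-form signal appearing.
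4. If survival is too short, switch to saponin or cross-link. Start with 0.5 mg/mL protein and 5 mM glutaraldehyde for five minutes at room temperature, and quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity, then repurify by size exclusion. Titrate the fixative against your antibody panel, because it can weaken the apex binding you care about.
5. Repeat with fixed and unfixed material side by side. Fixation can preserve trimers for a week in either adjuvant, and persistent binding by fixed protein argues against simple assay interference. Choose by measured retention, since a fixed trimer can outlast an unfixed one with a higher melting point.

These expectations rest on few trimers, and your dose and ELISA sensitivity may shift them. Rapid decay in a tube does not prove vaccine failure, so the rabbits must still answer the immunological question.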